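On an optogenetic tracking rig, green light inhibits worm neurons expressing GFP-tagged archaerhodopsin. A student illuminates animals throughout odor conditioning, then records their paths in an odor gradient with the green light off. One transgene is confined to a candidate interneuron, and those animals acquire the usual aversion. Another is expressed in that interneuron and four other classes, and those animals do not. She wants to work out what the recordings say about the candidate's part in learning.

Suppose learning occurs when total circuit activity reaches a threshold T. The candidate supplies c, the other labeled cells supply p, and everything else supplies r. Light removes the terms for cells carrying the pump.

The narrow transgene shows that p + r ≥ T. This places no upper limit on c, so relying on the most specific line cannot exclude the candidate.

The wide transgene shows that r < T, providing a background in which a contribution becomes visible. If sparing the candidate restores learning, then c + r ≥ T > r, and therefore c > 0.

She should accordingly keep the wide line and express sense and antisense archaerhodopsin RNA, from equally concentrated plasmids, under a promoter overlapping it only in the candidate. After confirming that fluorescence vanishes there alone, she should cross odor with illumination in parent and knockdown animals and compare the interactions. Unlit animals must learn, and light alone must preserve attraction.

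Recovery implicates the candidate, while failure leaves its role open. The threshold model is a simplification, and incomplete inhibition in the narrow line could mimic compensation.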